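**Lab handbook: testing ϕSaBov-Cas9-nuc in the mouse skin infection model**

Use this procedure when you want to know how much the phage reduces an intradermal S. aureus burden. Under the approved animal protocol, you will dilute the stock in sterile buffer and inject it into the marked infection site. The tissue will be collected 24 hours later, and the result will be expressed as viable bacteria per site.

Counts in this assay come from bacteria living within the dermis, where infected cells make Cas9 and its guide and are then killed. Plain liquid fails when it is sprayed on the skin surface, probably because it dries, and surface treatment calls for swabbed hydrogel. Here the needle delivers phage into moist tissue, where liquid works.

1. Establish the bacterial load per site, because the dose is calculated from it.
2. Dilute the phage in buffer to give 500 particles per CFU, since that ratio is effective by injection.
3. Prepare non-targeting phage at the same dose and volume, so that any difference can be credited to targeting.
4. Inject at the mark, so that the particles reach the infection.
5. At 24 hours, excise equal areas, homogenize them and plate dilutions, because surface sampling would miss bacteria within the tissue.
6. Compare the groups to measure killing. Expect the targeting phage to leave a few hundred times fewer survivors.

No change of vehicle is needed, so inject in plain buffer as usual.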